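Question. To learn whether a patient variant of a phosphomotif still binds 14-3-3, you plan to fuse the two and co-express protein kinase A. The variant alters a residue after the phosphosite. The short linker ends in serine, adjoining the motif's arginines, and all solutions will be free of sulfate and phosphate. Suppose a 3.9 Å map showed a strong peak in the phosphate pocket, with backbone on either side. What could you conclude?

Model answer. Most people would worry that the peak is sulfate, but the solutions contain none.

More important is that an enzyme prepares the ligand, while the readout reports little beyond position. A catalyst can generate unintended forms, and these get counted as the intended one if they appear in the same place. Thus PCR of entirely unspliced plant bZIP60 template can give a small peak at the spliced size, probably because a double hairpin disturbs copying.

Here the kinase could make a second phosphoserine that fills the same pocket. Binding by the variant would be overestimated, and a damaging substitution might be called harmless. So far, you could conclude only that a phosphorylated segment is bound.

Protein kinase A can apparently phosphorylate a linker serine whose arginines lie downstream, and 14-3-3 can accept it backwards, although how often is unknown. Trace the density from the conserved C-terminal tryptophan of each nearby subunit, including symmetry mates, and count the residues. A continuous path too short to reach the variant's serine points to the linker. Refine each feasible candidate in both directions. Before declaring that the variant binds, repeat with a linker free of serine and threonine, where its density should persist.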